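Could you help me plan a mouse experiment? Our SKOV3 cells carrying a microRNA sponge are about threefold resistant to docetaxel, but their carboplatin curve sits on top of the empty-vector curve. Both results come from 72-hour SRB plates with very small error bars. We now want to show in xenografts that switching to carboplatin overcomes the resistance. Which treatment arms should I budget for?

Most people would start with vehicle, docetaxel and carboplatin arms for each line. That design assumes carboplatin still works, which your plates have not established. Resistance as large as tenfold can be invisible at 72 hours, probably because carboplatin damages DNA slowly and SRB stains arrested cells that will later die. Small error bars show only precision, and the docetaxel shift validates the timing only for docetaxel. Test a longer exposure before ordering animals.

1. Treat sponge and vector cells with carboplatin for 72 and 120 hours side by side, in at least three independent experiments. This comparison matters most.
2. Try 2,500 to 5,000 cells per well in 96-well plates, checking that untreated wells keep growing to the end. Fix a spare plate at dosing.
3. Add lower concentrations, because IC50s usually fall with longer exposure.
4. Normalize each line to its own untreated wells at each time. Calculate IC50(sponge)/IC50(vector) per experiment, find the mean and confidence interval of the log ratios, and back-transform them.
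5. Check whether growth differences explain a late gap by comparing GR = 2^[log(T/T0)/log(U/T0)] − 1. Here T is the treated signal, U the untreated signal and T0 the signal at dosing.
6. If the ratio moves with time, confirm it with late PARP and caspase-3 cleavage or colony formation after washout. Washing out at 72 hours and reading at 120 helps distinguish longer exposure from later readout.

The masking is documented in only one cell line, so your curves may well stay together. If they do, report no detectable effect at either duration and budget for the three arms per line. If they separate and the checks agree, carboplatin is a doubtful rescue treatment, and the animal work should instead ask whether the tumors resist both drugs.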